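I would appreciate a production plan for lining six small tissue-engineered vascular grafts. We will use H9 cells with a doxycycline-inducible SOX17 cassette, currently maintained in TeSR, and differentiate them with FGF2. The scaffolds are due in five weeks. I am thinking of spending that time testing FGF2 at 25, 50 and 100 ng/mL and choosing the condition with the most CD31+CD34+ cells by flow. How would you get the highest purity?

Titrating the induction on your existing stock is the natural approach, but it leaves every condition with the lower conversion of TeSR-grown H9 cells. After maintenance in E8, this line becomes roughly 90% CD31+CD34+, possibly because E8 contains no albumin. FGF2's benefit also levels off around 25 ng/mL, so your higher doses would add nothing. Use the five weeks as follows.

1. Move the cells into E8 now and keep them there for multiple passages. Aim initially for three, expanding enough cells for a pilot and the grafts.

2. Start the pilot at 10% confluence. On this day 0, replace E8 with Advanced DMEM/F12 supplemented with 2.5 mM GlutaMAX and 60 μg/mL ascorbic acid.

3. Feed daily, including 1 μg/mL doxycycline over days 0–3 and 5 μg/mL over days 3–5.

4. On day 2, apply Accutase for 5 minutes at 37°C. Transfer the cells to iMatrix-511 at 18,000 cells/cm² in medium containing 5 μM Y-27632.

5. From that transfer until harvest, include 25 ng/mL FGF2. It remains necessary after E8 adaptation. Swapping it for VEGF or EGF leaves under a tenth of the cells expressing CD31.

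6. Run flow on days 5 and 8 and pick the day with the better CD31+CD34+ fraction. Keep CD31 in the panel, since cells can acquire CD34 and VE-cadherin without it.

7. Should purity disappoint, confirm that SOX17 switched on, that replating went properly and that FGF2 was supplied correctly.

Drop the dose series, and seed your six grafts with a batch made from the E8 stock and harvested on the day the pilot selects.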